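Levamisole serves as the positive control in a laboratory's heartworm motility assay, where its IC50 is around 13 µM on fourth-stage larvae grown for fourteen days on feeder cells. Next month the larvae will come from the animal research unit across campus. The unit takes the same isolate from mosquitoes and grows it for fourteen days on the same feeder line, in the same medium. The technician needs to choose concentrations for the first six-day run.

A motility curve locates the IC50 only if the doses lie on both sides of it. With responses running from none to all, the immotile fraction is f = C/(IC50 + C), so C = IC50 × f/(1 − f). Covering 10% to 90% therefore takes doses from one ninth of the IC50 to nine times it.

The remaining question is whether the old IC50 predicts the new one. It can fail badly when stunted cultured larvae are replaced by host-reared ones, which may need far more drug. The animal unit's larvae, however, also develop on feeder cells under the same conditions, so 13 µM remains the right centre.

Substitution gives about 1.4 to 120 µM. Run 1.5, 4.5, 13.5, 40 and 120 µM with a matched vehicle control. Fit day-six percentage immotile as bottom + (top − bottom) × C/(IC50 + C), confirm that the responses cross 50%, and report the estimate as usual.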